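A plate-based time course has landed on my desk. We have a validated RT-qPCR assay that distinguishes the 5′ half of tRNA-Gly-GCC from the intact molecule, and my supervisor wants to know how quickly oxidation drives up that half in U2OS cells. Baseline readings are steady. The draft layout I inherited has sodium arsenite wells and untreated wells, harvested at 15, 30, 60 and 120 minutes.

Whatever curve I get will describe the reagent I add. Arsenite would give me a curve, but its cleavage survives the antioxidant N-acetylcysteine (NAC), so I couldn't call that the kinetics of oxidation. It separates RNases from their inhibitor RNH1 without detectably inhibiting the RTCB ligase. Swapping in peroxide would do the reverse and probably leave my trace nearly flat. Menadione triggers both events, and NAC wipes out the response.

I'll redraw the plate around 100 µM menadione, keeping 2 hours as the main endpoint. Every harvest gets four conditions: vehicle, menadione, 5 mM NAC, and both compounds together. The rise that NAC prevents is the signal I want. Spare wells will test a non-thiol antioxidant, in case NAC is merely reacting with the menadione.

The evidence is narrow and other groups' findings vary, so I'll first check my own cells on a northern. I want to see halves at 2 hours, their loss with NAC, and precursor tRNA-Tyr fragments, which indicate RTCB inhibition and may show by 15 minutes.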